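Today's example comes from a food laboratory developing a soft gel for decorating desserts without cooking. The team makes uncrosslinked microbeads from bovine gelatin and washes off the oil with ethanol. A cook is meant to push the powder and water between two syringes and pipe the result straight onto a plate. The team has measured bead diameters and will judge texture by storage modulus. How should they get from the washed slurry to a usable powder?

Most of us would apply high vacuum at room temperature and stop at constant weight. The flaw is that this checks solvent loss while ignoring how readily water gets back in. High vacuum can leave gelatin beads several times slower to wet, with no heating at all. Shear bonds only hydrated surfaces, and our cook finishes in under two minutes. Much of that effort probably comes too early to count.

So the first step, and the one that matters most, is to dry in air. Spread the beads thinly somewhere ventilated for 24 hours, at atmospheric pressure, 25 °C and about 25% relative humidity. See that the weight has settled, then package them. Do not add a last spell under vacuum.

Second, pipette 20 µL of water onto the powder. You want it to disappear in about a second.

Third, put 400 mg of beads in one syringe and 1.6 mL of water in the other. Give them 100 round trips, one per second, at 25 °C.

Fourth, measure the storage modulus at once, using parallel plates at 25 °C, 1 Hz and 0.5% strain.

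Fifth, if the drop lingers or the gel is feeble, mix three samples immediately and three after 60 minutes in water. Match the cycle count, bead size and trapped air, since air alone can shift stiffness by about an order of magnitude. If waiting restores the gel, hydration was the bottleneck, and that batch keeps its hour of rest. Any vacuum-dried powder gets the hour by default.

Remember that this behavior is known from one porcine type A gelatin, and its molecular cause is unsettled. For bovine beads, the droplet and resting checks tell you whether it carries over. Use them also if someone proposes freeze-drying or a milder vacuum.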